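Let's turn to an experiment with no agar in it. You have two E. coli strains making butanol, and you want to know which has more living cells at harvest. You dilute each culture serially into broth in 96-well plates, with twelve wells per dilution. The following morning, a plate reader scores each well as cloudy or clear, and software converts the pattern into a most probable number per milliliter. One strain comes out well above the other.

Now, what does a clear well mean? Perhaps it received no survivor. Or perhaps its only survivor is still recovering from the butanol it made. The software treats both as empty. Since sister strains can recover at quite different speeds, reading them at the same hour can put the better survivor last. Extra wells won't cure that.

So you keep reading. Limit evaporation, include sterile wells and a nonproducing control, and score the same plates every day. Expect to spend five days or longer. When both strains have passed two straight days with no newly cloudy well, and the sterile wells are still clear, run the final pattern through the software. Divide that estimate by total cells per milliliter at harvest. That is your culturable fraction, and the time it took to settle is a second, separate result.

I am borrowing five days from limited experience on agar, so test it in broth. Divide each first-morning estimate by the final one. Unequal ratios tell you the early comparison was distorted.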